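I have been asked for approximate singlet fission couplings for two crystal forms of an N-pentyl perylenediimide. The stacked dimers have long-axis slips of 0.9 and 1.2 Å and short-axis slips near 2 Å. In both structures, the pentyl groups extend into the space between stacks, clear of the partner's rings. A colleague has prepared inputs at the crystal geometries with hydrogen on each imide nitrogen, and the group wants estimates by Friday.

Could those hydrogen caps distort the answer? That happens when a chain lies over the neighbour's π core, typically with about 3 Å of long-axis slip and little sideways slip. Deleting such a contact can change the coupling up to about twofold, and I would then keep at least ethyl. These pentyl groups stay clear of the partner's rings, however, so trimming removes no such contact. Hydrogen caps are reasonable for the estimates requested. I will run my colleague's inputs as they stand and report the approximate couplings.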